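Dear student,

When a gene yields only a few sequencing reads, a cancer patient can cross from the low-expression group to the high one just because the data were reprocessed. Differences in read assignment may be responsible. An unconvincing association with survival can become significant without a single new patient.

Teeth offer another example. Judged by length, a third molar may be bigger than a developmental model predicts, while by area, which brings in width, it is smaller. Both measures are defensible. In each case, part of the conclusion belongs to the method.

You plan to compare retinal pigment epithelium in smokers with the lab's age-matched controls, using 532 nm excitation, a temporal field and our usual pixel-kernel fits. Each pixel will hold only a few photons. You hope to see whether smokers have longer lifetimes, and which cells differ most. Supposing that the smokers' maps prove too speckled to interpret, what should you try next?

Any rescue that changes the analysis can move the estimate further than its error bars suggest, since they were calculated with that choice frozen. Your natural next step, summing each cell's photons before fitting, is like reprocessing the reads or switching to area.

In dim retinal recordings, that step can produce longer mean lifetimes than kernels do, possibly because the scarce late photons finally define the slow tail. Applied only to smokers, it could manufacture the result you hope for.

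Do try pooling, but in both groups, and declare your primary method before comparing them. Drop incomplete cells and one-pixel borders, require 300 photons, and fit two exponentials by maximum likelihood. Labs disagree about the offset, which can depend on counts and fitting method, so report cell-minus-kernel differences for each group. Even pooled amplitudes and component lifetimes repeat poorly in single cells, so choose your most distinctive cells by phasor coordinates, computed directly from their histograms.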